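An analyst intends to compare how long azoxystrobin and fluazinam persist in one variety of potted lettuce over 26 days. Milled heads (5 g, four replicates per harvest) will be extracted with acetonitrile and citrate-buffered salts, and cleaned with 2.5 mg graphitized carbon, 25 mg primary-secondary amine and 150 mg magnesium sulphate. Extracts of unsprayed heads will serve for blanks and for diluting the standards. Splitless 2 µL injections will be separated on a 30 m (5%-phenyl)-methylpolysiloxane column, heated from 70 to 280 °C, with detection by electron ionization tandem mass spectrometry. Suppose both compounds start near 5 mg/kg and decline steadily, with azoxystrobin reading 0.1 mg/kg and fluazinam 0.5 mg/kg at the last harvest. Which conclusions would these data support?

Your figures amount to a fiftyfold fall for azoxystrobin and a tenfold fall for fluazinam. If the declines are roughly first order, the rate constants are about 0.15 and 0.089 per day, so any artefact has a fivefold final gap to explain.

Lettuce co-extractives can alter the response, in GC mainly by shielding analytes from active sites in the inlet. However, your standards are diluted in unsprayed lettuce extract and receive much the same effect. Changes in the matrix as plants age might leave a mismatch of roughly tens of percent. A 20% error in the last reading would shift either half-life by only about 5 to 10%, leaving the ranking intact.

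The low end of the measurement also deserves a look, since azoxystrobin elutes late and fluazinam can suffer inlet losses. At roughly 0.5 to 1 g of lettuce per mL of extract, 0.1 mg/kg puts 100 to 200 pg into each injection, normally ample for tandem mass spectrometry. Any constant fractional loss also drops out of the decline rate.

Growth matters more to the wording of your conclusion. Heads may gain severalfold in mass over 26 days, lowering concentrations without removing any fungicide. A threefold gain, for example, would contribute about 0.04 per day. In the same variety grown under the same conditions, that contribution is shared, so the difference of about 0.06 per day remains.

The data would therefore support fluazinam being more persistent than azoxystrobin under these conditions, with dissipation half-lives of about 7.8 and 4.6 days, and final concentrations of 10% and 2% of the starting values, respectively. These describe overall dissipation, including growth dilution. You would need head weights to express loss per plant, and the values need not carry over to other varieties or field conditions.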